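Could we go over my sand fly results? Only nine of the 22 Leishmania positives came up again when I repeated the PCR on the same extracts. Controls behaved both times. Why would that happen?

Most likely, those extracts contain so little Leishmania DNA that they sit at the detection limit. With around one target copy per reaction, some aliquots get a copy and others don't, while a strong positive control works every time. This fits best if the thirteen failures originally had faint bands or Ct values above about 35.

If they were originally strong, consider DNA degradation from storage or repeated thawing. Partial inhibition can also make results erratic. Amplifying a sand fly gene checks the DNA, and spiking the extracts with a little control DNA reveals inhibition, which a 1:5 dilution or cleanup usually fixes.

The other possibility is false positives in the first run, since clean controls don't exclude sporadic contamination or nonspecific products. See whether the failures sat beside strong positives, and sequence a few original products if you kept them.

I'd retest all 22 in triplicate with fresh reagents, several negatives and a control diluted to near the detection limit. Scattered positive replicates with clean negatives point to low copy number. Kinetoplast minicircle qPCR is the most sensitive fallback if you aren't already using it.

Decide your rule beforehand, such as amplification in two independent runs, and report confirmed and unconfirmed positives separately. Retest some original negatives too, because the same chance effect may have hidden positives there.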